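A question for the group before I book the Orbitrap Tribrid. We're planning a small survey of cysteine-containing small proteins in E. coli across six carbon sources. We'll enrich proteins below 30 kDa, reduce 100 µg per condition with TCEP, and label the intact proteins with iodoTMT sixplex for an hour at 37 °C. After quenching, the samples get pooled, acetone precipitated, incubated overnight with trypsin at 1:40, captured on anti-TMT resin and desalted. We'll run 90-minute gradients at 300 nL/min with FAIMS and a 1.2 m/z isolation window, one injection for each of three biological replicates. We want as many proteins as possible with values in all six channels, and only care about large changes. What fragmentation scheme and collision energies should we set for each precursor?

The labeling is done on intact proteins, which makes me wonder whether each precursor needs two scans, since energies that release reporters well tend to overfragment a protein backbone. But trypsin comes after pooling, so the instrument will see ordinary peptides carrying tagged cysteines. One HCD spectrum can supply both sequence ions and reporters from those, and a separate CID or ETD scan would mostly cost time.

What about ratio compression, the usual reason for SPS-MS3? Coisolated peptides will flatten some ratios, especially as nearly everything eluted from the resin carries a tag. However, the size cut and cysteine capture simplify the mixture, and FAIMS and the 1.2 m/z window reduce interference further. Large changes should remain visible, even if understated. MS3 would also slow acquisition, and only fragments retaining the labeled cysteine would yield reporters. With one injection per replicate and complete channels as the priority, that is a poor trade.

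Could reporters be too weak in MS2? They could at the normalized energies of about 28 to 30% typical for unlabeled peptides, whereas going far above 40% risks losing sequence ions. Small proteins offer few cysteine peptides, so I need both from each attempt. Modest stepping around the mid thirties covers that within one scan. Very high resolution would add little, because the sixplex reporters are about one dalton apart.

I am confident in the scheme, though less sure of the exact energy optimum on this instrument. I would set a single HCD MS2 scan per precursor with stepped normalized collision energies of 32, 36 and 40%, read in the Orbitrap at 30,000 resolution with the first mass at m/z 110.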